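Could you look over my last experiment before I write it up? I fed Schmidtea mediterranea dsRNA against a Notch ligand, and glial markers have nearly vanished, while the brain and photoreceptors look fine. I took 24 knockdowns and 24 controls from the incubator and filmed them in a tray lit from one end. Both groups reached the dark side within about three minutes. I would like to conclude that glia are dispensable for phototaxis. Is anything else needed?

Test them after sustained stimulation first. Rested worms lacking glia can look nearly normal, yet arrive late or never after a workload that controls tolerate. A few seconds of vibration is no substitute.

1. Pilot the challenge below on spare controls, and soften it if their phototaxis suffers.
2. Film a five-minute baseline, starting worms at the center with room light excluded.
3. Shake both groups at 50 to 100 rpm for 20 minutes, with an LED lamp 25 to 30 centimeters above them. Match dishes and volumes of planarian water, and watch for warming.
4. Film again immediately, without dark acclimation. Stagger batches to equalize the delay, and retest some unshaken worms too.
5. Score positions each minute, with darker positions higher, keeping worms that never arrive.
6. Calculate (knockdown after − knockdown before) − (control after − control before), accounting for batch and repeated measurements.

A negative value indicates a deficit brought out by stimulation. The evidence for this approach is still limited, and Notch signaling operates outside glia, so a deficit would not prove that glial loss caused it.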